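Liquid from boiled bacterial spores absorbs at 270 nm, and the reading is commonly taken as their dipicolinic acid content. Mutants with almost none can still read high, because unidentified material absorbs there too. A buffer blank misses this, so a severe defect looks normal.

Likewise, a mouse's cortex, imaged through cleared skull, can brighten quickly when running starts, just as neural activity would make it do. Yet this also happens with a calcium-insensitive fluorescent protein, possibly because narrowing vessels leave less blood to absorb light.

In both, the specimen itself supplies a convincing version of the expected result.

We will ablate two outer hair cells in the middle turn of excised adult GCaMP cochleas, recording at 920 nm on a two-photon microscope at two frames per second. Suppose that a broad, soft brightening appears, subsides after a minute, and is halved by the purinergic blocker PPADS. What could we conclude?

The signal would be identified only by behaving as expected, which cannot exclude a background that behaves similarly.

| Part | Spores | Cortex | Cochlea |
|---|---|---|---|
| Target | Dipicolinic acid | Calcium | Calcium |
| Other contributor | Unknown absorber | Blood | Epithelium |
| What is overstated | Content | Activation | Response and drug effect |

We could report only a PPADS-sensitive fluorescence increase. Injured cochlear epithelium can brighten with no indicator, probably as ATP makes supporting cells shrink, and this also lasts about a minute and diminishes in PPADS.

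To claim calcium, repeat the ablations and drug treatment in several indicator-negative littermates, at the same turn, depth, power, gain and lesion size. The GCaMP response must follow expressing cells' outlines, and both its size and its reduction by PPADS must clearly exceed those in negative tissue.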